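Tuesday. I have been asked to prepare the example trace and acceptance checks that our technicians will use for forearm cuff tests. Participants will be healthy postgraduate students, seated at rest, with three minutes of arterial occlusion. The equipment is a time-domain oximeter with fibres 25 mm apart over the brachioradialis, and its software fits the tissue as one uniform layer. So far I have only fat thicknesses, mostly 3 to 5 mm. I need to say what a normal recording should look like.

My first impulse is to draw a drop of 11 points a minute, ending in the upper thirties. But that is the sort of trace a clinical continuous-wave oximeter gives. An oxygen-consumption calculation could lead me to a similar number, and so could the thought that time-domain light senses deeper. None of these tells me what this instrument reports, and I could end up about two and a half times too steep. The technicians would reject good recordings.

I need to anchor on a matching device, geometry and muscle. That means starting near 70% and losing about 4 points a minute. Roughly half of people should lie between 3 and 5, so that band cannot be a pass criterion.

Baseline minus rate times duration gives 70 − 4 × 3 = 58%, if the decline stays straight. I will draw recovery at about a point per second, followed by an overshoot. Release will go by the clock, since a borrowed 40% target would need more than seven minutes.

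For acceptance, I will require the finger pulse to disappear. Shallowness by itself will not count as cuff failure. The sheet also needs fat thickness and a placement landmark, because another forearm muscle can give a different rate.

Before issuing it, I will collect a few pilot traces and revise the numbers. The downslope gets fitted over the first sixty seconds, and the upslope from deflation to the baseline crossing.

What if someone substitutes another monitor? I will allow no pooling until we have plotted paired differences against means through the entire test. Agreement on average could mask a gap that changes with saturation and defeats any fixed correction. A display restricted to 15–95% could also clip the trough or overshoot.

I should note that the evidence is narrow. Scattering assumptions and dilution by skin and fat are only possible explanations, and I cannot say which device is right or that all continuous-wave models run steeper. My sheet will not cover exercise, other sites, wider spacing or layered fitting.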